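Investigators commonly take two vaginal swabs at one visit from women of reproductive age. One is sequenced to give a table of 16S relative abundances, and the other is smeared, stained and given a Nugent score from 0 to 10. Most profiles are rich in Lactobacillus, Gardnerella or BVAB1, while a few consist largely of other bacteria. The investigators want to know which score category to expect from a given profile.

Reads arise as shares of amplified DNA, whereas scores arise from cells counted per field. Without other scored morphotypes, no Lactobacillus-like rods gives 4, but just one to four gives 2, however many cocci surround them. A tiny Lactobacillus share therefore cannot fix the category, and prediction must come from paired observations. Group profiles by reference subtype, tabulate blinded scores and take each subtype's commonest category. For Enterococcus or Staphylococcus dominance, expect 0–3, although point totals suggest 4–6. The actual cause is untested and these subtypes are rare, so confirm this locally.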